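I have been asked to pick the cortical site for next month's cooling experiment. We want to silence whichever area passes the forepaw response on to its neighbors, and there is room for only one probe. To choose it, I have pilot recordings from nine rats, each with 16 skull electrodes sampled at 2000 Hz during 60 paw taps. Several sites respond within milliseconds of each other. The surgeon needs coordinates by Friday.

Densely sampled signals need many lags, giving a connectivity model many coefficients with which to chase noise. A General Linear Kalman Filter fitted jointly to all taps, with the customary adaptation constants of 0.02, could fit beautifully and still misplace our probe. I'll therefore keep those constants but filter each tap separately, compute squared partial directed coherence, and average across taps to suppress spurious links. The site with the clearly largest early outflow gets the probe. Peaks will come late, which hardly affects coordinates. Joint fitting would require downsampling or far smaller constants.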